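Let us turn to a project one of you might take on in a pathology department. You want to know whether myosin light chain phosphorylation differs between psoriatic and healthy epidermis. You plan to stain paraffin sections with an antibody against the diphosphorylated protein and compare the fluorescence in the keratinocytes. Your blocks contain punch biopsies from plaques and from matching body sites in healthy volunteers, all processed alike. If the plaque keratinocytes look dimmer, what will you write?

Most people would outline the epidermis, subtract the background, compare the intensities and write that phosphorylation is lower in the plaques. They would be right.

Recall when a comparison of this sort misleads. It happens when a sheet of cells one layer thick stands in for skin. Psoriasis-like cytokines raise myosin light chain phosphorylation in keratinocyte monolayers, even on soft gels, yet lower it in reconstructed human epidermis. People also go astray by reading broken junctions or nuclear YAP as increased myosin activity, because those changes appear in both models.

Now look at what is in your blocks. Punch biopsies contain the stratified epidermis you are asking about, and your antibody detects the phosphorylation itself. Whatever makes the culture models disagree, you are carrying no result from one system to another.

In healthy skin, diphosphorylated myosin light chain outlines the cell borders, and in psoriatic skin that pattern is weaker. So run the comparison as planned, and report the dimmer signal as reduced myosin light chain phosphorylation in plaque epidermis.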